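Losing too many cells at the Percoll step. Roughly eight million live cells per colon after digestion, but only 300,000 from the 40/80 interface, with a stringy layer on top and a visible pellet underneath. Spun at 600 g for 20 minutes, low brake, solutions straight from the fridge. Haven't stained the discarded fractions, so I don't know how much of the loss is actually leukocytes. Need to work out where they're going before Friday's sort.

My best bet is that mucus and DNA in the stringy layer are trapping cells, with cold Percoll and braking making things worse. Much of the eight million is probably epithelium, though, so 300,000 may be less of a loss than it looks.

Before Friday, I'll split one digest and count live CD45+ cells with beads in the input, top layer, interface and pellet. Leukocytes on top would mean trapping, calling for thorough EDTA washes, 0.1 mg/mL DNase I in the digest and 70 µm filtering. Leukocytes in the pellet would suggest wrong densities or mixing, so I'd remake the stock (nine parts Percoll, one part 10x PBS).

I'll run half at room temperature, brake off, and pellet half through 40% Percoll alone. If the interface still loses cells, I'll sort from the 40% pellet.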